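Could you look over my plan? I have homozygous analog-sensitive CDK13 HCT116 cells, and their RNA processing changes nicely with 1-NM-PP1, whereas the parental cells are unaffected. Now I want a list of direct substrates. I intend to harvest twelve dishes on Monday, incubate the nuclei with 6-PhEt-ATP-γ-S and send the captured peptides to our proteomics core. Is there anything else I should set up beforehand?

Yes, first express extra tagged analog-sensitive CDK13 in those cells. Your drug response shows that the kinase can be blocked, but it may still label too little to map, leaving real substrates undetected. Verify higher expression by immunoblot, then pull down the tag and probe for cyclin K.

Recovery may improve severalfold, although the evidence is narrow. Check by blotting alkylated aliquots for thiophosphate ester, with and without added kinase, alongside negative controls. If your original cells already label strongly and specifically and yield known substrates, use them. Otherwise, map with extra kinase and validate hits at normal expression.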